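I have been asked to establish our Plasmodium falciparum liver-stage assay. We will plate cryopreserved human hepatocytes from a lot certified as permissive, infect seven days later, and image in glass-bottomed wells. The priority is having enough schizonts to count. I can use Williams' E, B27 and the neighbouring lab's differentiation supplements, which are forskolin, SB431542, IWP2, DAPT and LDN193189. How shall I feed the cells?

Most people would first ask whether this donor can be infected, but the lot's certification covers that. The less obvious issue is that I could easily optimise a stand-in for my real goal. A recipe that maximises the stand-in has never had to satisfy the goal itself, and its components may behave differently in company.

My stand-in would be differentiation, and my goal is schizont number. The five supplements together preserve the former, but give no more parasites than B27 medium, and probably fewer and smaller ones. That penalty rests on limited evidence and has no established explanation. Still, seeing handsome monolayers with little infection, I might wrongly blame the sporozoites.

I will therefore let parasite counts choose each additive. IWP2, SB431542 and DAPT all help in some way alone, yet that tells me no more about their mixture than the host's appearance does. IWP2 mainly aids growth and maturation, so my candidates are 10 µM SB431542 and 5 µM DAPT, tested separately against serum-free Williams' E plus B27. Treatment starts the day after plating, with daily changes, and resumes after the three-hour inoculation. I will count schizonts and host nuclei on days five and seven, across three independent experiments. Any later combination must outperform both the base and its best ingredient.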